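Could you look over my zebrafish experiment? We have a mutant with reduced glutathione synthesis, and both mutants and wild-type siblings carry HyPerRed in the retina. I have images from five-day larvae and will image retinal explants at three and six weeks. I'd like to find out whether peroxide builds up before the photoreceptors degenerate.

Build the schedule around proving that HyPerRed still works. Chronic redox disruption can extinguish a sensor more than ageing does, so a simple brightness comparison could make damaged mutant retinas look protected. This concern rests on limited observations in flies, and you will need to check it in fish.

1. At all three ages, image nontransgenic retinas of both genotypes to establish background.

2. Expose spare sensor-bearing retinas from each group to 600 µM peroxide, then 10 mM pyruvate. A working sensor should brighten and then decline. Optimize these amounts, since they come from permeabilized fly larval tissue, and control for pH.

3. Compare genotypes only where both exceed background and respond. List dark retinas as unmeasurable, with numbers per genotype. Darkness establishes neither low peroxide nor high stress.

4. Set aside fish now for the later ages. Stain fixed sections for 4-hydroxynonenal, and divide by a structural stain that you have confirmed is stable in the chosen layer. You can then assess lipid damage even if the live measurement fails.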